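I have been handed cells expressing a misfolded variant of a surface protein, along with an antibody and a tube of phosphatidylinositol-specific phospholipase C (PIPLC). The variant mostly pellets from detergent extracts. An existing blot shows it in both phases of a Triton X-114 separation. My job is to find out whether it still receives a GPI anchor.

A quick report would call the aqueous band unanchored, and I could be wrong about all of it. Aggregates probably bury their lipid, keeping anchored molecules out of the detergent. If I denature only the detergent phase, I will already have lost them.

So I must denature before separating anything. I will mix 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride and allow 45 minutes at room temperature.

Can I then just dilute and digest? Adding 150 µL of 2% detergent and 1,000 µL of 0.1% leaves about 0.5 M guanidine, where PIPLC can fail. I need to warm that mixture to 37°C, spin, and remove the aqueous layer. Bringing the remaining 50 µL to 600 µL with cold 0.1% detergent gives about 0.04 M.

Then I can incubate with and without PIPLC, separate again, and look for loss from the detergent phase. These conditions have little testing behind them, so I will check that an endogenous anchored protein shifts too, and report no percentage anchored.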